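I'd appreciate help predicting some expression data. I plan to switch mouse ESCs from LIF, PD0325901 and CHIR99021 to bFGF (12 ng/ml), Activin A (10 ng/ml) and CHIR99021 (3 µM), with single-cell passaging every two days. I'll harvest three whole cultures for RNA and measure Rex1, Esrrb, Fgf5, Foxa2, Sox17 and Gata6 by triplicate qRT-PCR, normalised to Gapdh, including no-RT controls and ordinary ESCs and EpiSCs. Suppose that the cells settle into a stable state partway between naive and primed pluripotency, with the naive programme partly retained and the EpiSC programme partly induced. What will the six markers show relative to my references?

Let's imagine that we reach the wrong conclusion despite clean no-RT controls and well-behaved references. The step those controls cannot see is lysis of the whole culture. A dish containing separate ESC-like and EpiSC-like cells could give the same averages as a dish of intermediate cells.

For that to be the whole explanation, both populations would have to persist through repeated passages. Dissociation to single cells every two days selects against conventional EpiSCs, and CHIR tends to destabilise them, while fully naive cells have lost LIF and MEK inhibition. Some heterogeneity is likely, but a lasting mixture of the two extremes is less so. We are also supposing that the cells really are intermediate, so pooling leaves our prediction intact. We would need single-cell measurements only to prove co-expression.

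We should also ask whether Foxa2, Sox17 and Gata6 could mislead us, since they are endoderm-associated genes and Activin with CHIR can induce endoderm. EpiSCs commonly express them through lineage priming, at levels that vary between lines. Pushing all three above that reference would probably take an appreciable differentiating population, which fits poorly with the stable state we are assuming. They are nevertheless our least certain markers.

We should therefore expect Rex1 and Esrrb to stay well above EpiSC levels, and at or somewhat below ESC levels. Esrrb may be especially well retained because GSK3 inhibition supports its expression. Fgf5 should rise above ESC levels but remain below EpiSC levels. Foxa2, Sox17 and Gata6 should most likely also fall between the references, although some may stay close to the low ESC baseline. Overall, we should see retained naive markers alongside partial induction of EpiSC-associated markers, with each gene moving a different fraction of the way.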